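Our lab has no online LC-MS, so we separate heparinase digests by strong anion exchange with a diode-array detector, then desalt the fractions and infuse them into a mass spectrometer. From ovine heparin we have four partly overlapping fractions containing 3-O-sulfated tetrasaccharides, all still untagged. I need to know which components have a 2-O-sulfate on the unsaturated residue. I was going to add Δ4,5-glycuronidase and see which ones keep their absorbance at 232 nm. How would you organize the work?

Build it around Δ4,5 2-O-sulfatase. Glycuronidase is blocked by a 2-O-sulfate, but it also frequently fails on 3-O-sulfated tetrasaccharides that lack one, probably in part because it prefers a 6-O-sulfated neighboring glucosamine. Persistent absorbance would therefore settle nothing, even if a control digested perfectly.

1. Hold back some of every fraction for spectra. Desalt the remainder and take a portion into 5 mM sodium phosphate, pH 7.0.

2. Add 20 milliunits of sulfatase, with no other enzyme, to a 300 to 500 µL reaction and leave it for 24 hours at room temperature. Prepare an enzyme-free partner. These conditions are meant for tagged digests, so check them with a known 2-O-sulfated tetrasaccharide.

3. Rerun both on your column at 232 nm, then collect, desalt and infuse the peaks. A positive result is a depleted parent and a growing product that is 79.96 Da lighter, or 39.98 lower in m/z for doubly charged ions with matching adducts. Insist on altered retention, since the ion source can also strip sulfate. Components that stay unchanged probably have a free 2-OH.

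4. Balance lost peak areas against gains, because a product may land on an existing peak. Differing isomer proportions in your overlapping fractions will help you pair them. Incomplete conversion may mean that two isomers coelute.

5. Measure the reserved compounds' maxima near 232 nm alongside references of both types under identical conditions. A terminal 2-O-sulfate puts the maximum about 2 nm lower.

6. Accept a call when spectrum and sulfatase concur, and otherwise label it tentative. Glycuronidase cleavage of a separate portion supports a free 2-OH, but do not demand it after desulfation, as the product may resist too.

This addresses only position 2 of unsaturated ends. Evidence for the resistance is limited and concerns Flavobacterium enzymes, so verify important new structures with standards or NMR.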